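LysoTracker Deep Red collects in the living outer layers of a tumour spheroid. Its total fluorescence therefore follows the amount of viable tissue. Read as a stress signal, it would make large, untreated spheroids look more stressed than small, drug-arrested ones.

Mice learning to blink at a cue also make small, randomly timed eyelid movements. These account for more of a poor learner's detected blinks, so its timing looks erratic unless responses of similar strength are compared. Both readouts carry a difference in magnitude into a claim about something else.

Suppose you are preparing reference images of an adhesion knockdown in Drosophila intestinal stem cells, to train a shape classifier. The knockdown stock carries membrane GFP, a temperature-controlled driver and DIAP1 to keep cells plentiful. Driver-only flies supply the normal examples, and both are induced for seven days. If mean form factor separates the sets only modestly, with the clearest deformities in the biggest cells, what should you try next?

The sets may differ in magnitude as well as in kind. When magnitude contributes to a score, collecting more examples or picking the extremes only entrenches the confusion.

Cell area here stands where tissue amount and blink strength stood above. Large stem cells are more convoluted in every genotype, and DIAP1 can itself enlarge them by an unknown route. The classifier might learn to recognise DIAP1 expression. Unlike stray eyelid movements, though, large cells are valid observations, and need suitable counterparts.

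1. Image age-matched driver-only, DIAP1-only, knockdown-only and combined flies.
2. Compare areas. Attribute enlargement in the combined flies to the knockdown only where it exceeds that with DIAP1 alone.
3. Plot form factor (4π × area/perimeter²) against area for each genotype. Check aspect ratio too, because elongation also lowers form factor.
4. Compare combined and DIAP1-only flies over shared areas, using gut medians and several cutoffs.
5. If the difference holds, train on size-matched cells from those two groups.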